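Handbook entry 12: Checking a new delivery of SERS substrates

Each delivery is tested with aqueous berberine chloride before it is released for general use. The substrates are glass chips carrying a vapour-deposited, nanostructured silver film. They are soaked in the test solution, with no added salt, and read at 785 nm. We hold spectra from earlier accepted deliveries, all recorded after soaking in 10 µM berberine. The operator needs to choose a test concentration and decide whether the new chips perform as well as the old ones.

Use the customary 10 µM berberine and compare the result with the stored spectra.

Dosing needs more care when berberine alone aggregates hydroxylamine-reduced silver colloid. There the signal peaks near 1 µM, weakens severalfold at 10-100 µM and is lost at 0.1 µM, and the strongest extinction band near 700 nm is a better guide than coverage or colour. On these chips the silver is a fixed film, so berberine has no aggregation to control.

1. Soak several chips in 10 µM solution for the usual time. Generous coverage is appropriate because the enhancing structure already exists.
2. Keep the rinsing, laser power and exposure the same as for earlier deliveries, since each affects intensity.
3. Read several spots per chip, because films vary from place to place.
4. Include a chip soaked in water, to reveal contaminant bands.
5. Average the band area over 1242-1308 cm⁻¹ and accept the delivery if it meets the usual range. Equal concentrations make this comparison fair, and a reproducibly weak result points to the chips.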